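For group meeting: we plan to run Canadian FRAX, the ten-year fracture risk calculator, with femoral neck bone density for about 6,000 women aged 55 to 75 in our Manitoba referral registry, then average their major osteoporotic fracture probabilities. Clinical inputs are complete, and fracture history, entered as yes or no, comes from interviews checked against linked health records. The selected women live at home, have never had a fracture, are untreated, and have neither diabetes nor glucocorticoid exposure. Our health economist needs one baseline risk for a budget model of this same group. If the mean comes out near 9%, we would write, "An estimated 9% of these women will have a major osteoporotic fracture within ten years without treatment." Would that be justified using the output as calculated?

I need to know whether the average output means the same thing as the proposed sentence. The mean of individual probabilities is the expected proportion with an event, so averaging is legitimate. At 9%, that is about 540 of 6,000 women.

My first concern is death before fracture, particularly among the oldest women. FRAX already incorporates competing mortality, so its output is the probability of actually fracturing within ten years. Discounting it again for deaths would understate the burden.

Next I consider what the inputs conceal. A yes-or-no fracture field discards number, site and recency, but these women have had no fractures, and their histories were checked against records. Diabetes and glucocorticoid dose can make the standard calculation misleading, but both are excluded. Living at home removes the concern about nursing-home mortality and frailty. Falls and spine density are not entered, which matters for individuals, but the group has not been selected on either.

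Could referral make them unlike the population behind the Canadian calibration? They may well have lower bone density and more risk factors, but those are entered for each woman, and the estimate is being applied to this same group. I would expect any remaining miscalibration to be modest, and the word "estimated" allows for it.

I also wonder about "without treatment." The women are untreated at baseline, and the calculator does not model starting therapy later. Background treatment in the national fracture rates should matter little: if a tenth of women received a drug cutting risk by a third, rates would fall about 3%, or 0.3 points here.

Finally, the output counts women with at least one hip, clinical spine, forearm or humerus fracture, which matches the wording. I would use the mean as calculated and write the sentence as proposed.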